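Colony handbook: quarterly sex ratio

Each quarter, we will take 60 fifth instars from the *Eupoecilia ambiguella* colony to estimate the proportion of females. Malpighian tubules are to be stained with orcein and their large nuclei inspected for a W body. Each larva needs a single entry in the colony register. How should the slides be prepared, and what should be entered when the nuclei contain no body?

Most people would enter a well-stained negative as male, and here that is reasonable. The reading becomes unsafe in moths such as *Lobesia botrana*, whose fifth-instar females have a tiny body that is not visible in every nucleus. Such species, and those with an unfamiliar pattern, call for younger larvae or a check against the gonads. Our colony is *E. ambiguella*, whose females keep one large body even at high ploidy.

1. Dissect the tubules onto one numbered slide per larva, so that each call can be traced.
2. Fix briefly in Carnoy fixative to preserve the nuclei, then stain with 1.5% lactic acetic orcein to show the chromatin.
3. Check that the nuclei are intact and well stained. Remake pale preparations, since poor staining can hide even a large body.
4. Inspect nuclei along the tubule, so that a speck of debris does not decide the result.
5. Enter larvae with a conspicuous body as female and well-stained negatives as male, and calculate the quarter's ratio from those counts.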